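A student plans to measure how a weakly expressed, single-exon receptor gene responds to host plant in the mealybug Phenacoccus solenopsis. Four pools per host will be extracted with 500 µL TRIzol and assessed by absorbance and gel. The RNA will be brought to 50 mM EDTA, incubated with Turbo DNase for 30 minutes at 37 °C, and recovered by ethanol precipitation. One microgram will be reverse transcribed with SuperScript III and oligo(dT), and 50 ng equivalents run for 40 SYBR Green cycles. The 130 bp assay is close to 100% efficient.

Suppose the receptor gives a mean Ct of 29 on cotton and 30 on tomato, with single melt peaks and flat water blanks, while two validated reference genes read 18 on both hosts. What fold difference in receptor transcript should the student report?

One cycle at full efficiency, with equal references, would normally mean twofold more on cotton. That assumes the template is cDNA, though, and a single-exon assay amplifies genomic DNA just as well.

The DNase step is the weak point. The enzyme needs free magnesium and calcium, and its buffer supplies roughly 10 mM or less. With 50 mM EDTA added first, essentially all of it is chelated, so the DNA survives and precipitates with the RNA.

Would there be enough to matter? A Ct of 29 to 30 represents very roughly 100 to 300 copies. For a genome of a few hundred megabases, about 0.3 pg, that is only 30 to 100 pg of DNA, or 0.1 to 0.2% of the input. TRIzol preparations can easily carry that much without it showing by absorbance or gel. Melt peaks and water blanks would look fine, and references at Ct 18, with about 2,000 times more template, would be unaffected.

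The student shouldn't report a fold difference yet, because DNA could account for most of the signal and either create or mask a change. Repeat the digestion on EDTA-free RNA, adding EDTA only afterwards, and run no-RT controls for every pool. Twofold is reportable if the gap persists and those controls are blank or at least five cycles later.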